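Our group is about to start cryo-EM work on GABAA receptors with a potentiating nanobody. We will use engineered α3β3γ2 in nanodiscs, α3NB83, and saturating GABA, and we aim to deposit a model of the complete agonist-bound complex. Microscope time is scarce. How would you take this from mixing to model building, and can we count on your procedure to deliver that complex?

Let the receptor sit with 200 µM GABA before it sees any nanobody, then add α3NB83 at 5 to 7 µM. Nanobody binding is preserved. Forming the protein complex first is tempting, as α3NB83 covers neither agonist site, but it leaves one site closed with no GABA to be seen.

With the map in hand, work out which subunits the nanobody reaches, including glancing contacts. The vulnerable site is on the β subunit it touches. Find a threshold giving strong agonist density at one site and judge its partner at the same threshold. Deposit only ligands that the density supports, however convincingly loop C has closed or the backbone resembles a GABA-bound structure. Describe a blank site as lacking density, because it might be sparsely occupied.

Can you count on it? For your materials, GABA first gives density in both sites, so expect it to work, but it is no guarantee for an individual map. The evidence covers one nanobody, one GABA concentration, and engineered receptors in nanodiscs. The cause is also less certain than the effect: premature lid closure probably bars entry, yet GABA could be bound and hard to resolve. Do not expect an open channel, as the gate stays closed with either order.

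Should you change systems or need binder first, test both orders in replicate from a single batch, alongside silent-binder and nonspecific-binding controls. Use a no-wash assay with a radiolabeled version of your agonist, under the concentrations and timings used for grids. A repeatable drop with binder first, to as low as about half, signals true loss of occupancy, so lead with agonist. With no difference, reexamine map quality before concluding that a site is vacant. If background forces the agonist concentration down, keep it nearly saturating, and recognize that a drop may not describe your grids.

Spend your microscope time on the GABA-first sample, and check both sites before depositing.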